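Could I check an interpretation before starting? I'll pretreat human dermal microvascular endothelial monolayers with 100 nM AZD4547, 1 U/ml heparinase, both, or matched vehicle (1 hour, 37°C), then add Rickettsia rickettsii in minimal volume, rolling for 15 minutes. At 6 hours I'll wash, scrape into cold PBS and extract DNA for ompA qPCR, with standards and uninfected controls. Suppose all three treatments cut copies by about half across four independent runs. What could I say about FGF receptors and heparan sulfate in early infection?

If I imagine this interpretation turning out wrong despite clean standards and uninfected controls, I first look at what ends up in the scraped sample. The qPCR counts attached and internalized bacteria alike. Could bacteria stuck to cells or plastic create a floor that makes the combination look no better than either treatment? They would have to supply about half the vehicle signal, with each treatment removing nearly everything else. After washing an intact monolayer and allowing six hours for an organism that enters quickly, I think that is unlikely. Replication should contribute little too, since doubling takes roughly eight to twelve hours.

Next I wonder whether I would simply be harvesting fewer host cells. All three treatments would need to strip about half the monolayer, which would be obvious under the microscope and is improbable with these brief exposures. A host gene measured in the same extracts would settle it.

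Then I consider whether the drug acts elsewhere. AZD4547 can inhibit VEGFR2, which these cells express, but it is considerably more potent against FGFR1 to FGFR3. At 100 nM, I would favour FGFR inhibition, although I could not name the receptor subtype.

So I would say that FGFR kinase activity and heparan sulfate each contribute to early cell-associated rickettsial load. Independent contributions should leave about 25% of control copies with both treatments. Finding about 50%, provided the data clearly separate those values, supports a shared route, which fits heparan sulfate's role as an FGFR co-receptor. The remaining half could reflect other entry routes or incomplete inhibition. I would not claim direct bacterial binding to FGFR, or assign the effect specifically to attachment or internalization, which would take differential staining of outside and inside bacteria.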